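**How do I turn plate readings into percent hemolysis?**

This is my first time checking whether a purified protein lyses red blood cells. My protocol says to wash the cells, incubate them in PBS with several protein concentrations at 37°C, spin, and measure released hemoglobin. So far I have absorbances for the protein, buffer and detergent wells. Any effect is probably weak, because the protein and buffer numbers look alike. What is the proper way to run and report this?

**Best answer:** You need one more control, an inert protein to serve as your zero. Bovine serum albumin (BSA) is the usual choice.

Washing removes the plasma proteins that stabilize red cells, and noticeable lysis can follow in warm PBS. Your protein may restore some protection even while damaging cells. Subtracting the buffer reading then takes away too much. For now, you can say only that lysis was no greater than in buffer.

Set up the next plate this way:

1. Dissolve BSA in the same buffer as your sample, at the same molarity for every concentration. When molecular weights are very different, prepare a series matched by mass as well.
2. Incubate the sample, BSA, buffer and detergent wells side by side.
3. Read supernatant hemoglobin at time zero and at the end.
4. Work out 100 × (A_sample − A_BSA) / (A_detergent − A_BSA), using the corresponding BSA absorbance for each dose. Give the buffer result on its own line.

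Next, compare the controls. The gap between buffer and BSA, divided by the full-lysis signal, is roughly what buffer subtraction would hide. A few percentage points matter when acceptance limits are 2–5%. If BSA itself drifts far above time zero, try other BSA concentrations, fresher cells or a briefer incubation. If you decide to put carrier BSA everywhere, test without it too, because albumin binds and inhibits certain lytic agents.

Be cautious about a slight positive, which could mean that your protein protects less effectively than BSA. Confirm it with a dose response plus another inert protein, an inactive mutant or a competing ligand.

The baseline makes little difference if buffer and BSA agree, lysis dwarfs background, or serum or plasma is present. This advice comes from bench observation, and neither the mechanism nor the best BSA concentration is settled, so check the gap yourself.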